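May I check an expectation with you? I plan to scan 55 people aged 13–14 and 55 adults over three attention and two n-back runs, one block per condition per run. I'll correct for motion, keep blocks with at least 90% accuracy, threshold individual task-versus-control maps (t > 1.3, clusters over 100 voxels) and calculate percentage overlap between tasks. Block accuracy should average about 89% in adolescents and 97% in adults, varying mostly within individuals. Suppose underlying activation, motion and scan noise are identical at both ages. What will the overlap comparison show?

The step I'd look at hardest is the accuracy filter, because your 90% cutoff sits almost on the adolescent mean and well below the adult mean. With accuracy varying mostly within individuals, adolescents will lose roughly half their blocks, while adults might lose a tenth or fewer. You start with only three attention blocks and two n-back blocks per condition, so many adolescent maps will rest on a single block. Roughly a quarter could have no usable block for a given n-back condition.

Is that enough to affect overlap? Expected t values scale approximately with the square root of the data retained, so among adolescents who remain analysable, they could be roughly 15–30% lower. As an illustration, a truly shared voxel with an expected t of 2.0 passes your threshold about 76% of the time, compared with about 62% at an expected t of 1.6. It has to pass in both tasks to count as shared. With independent noise, intersection over union for such voxels falls from about 61% to 45%.

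The lenient threshold would protect you only if nearly all active voxels were far above it, which is unlikely in individual maps from so few blocks. It also admits noise that seldom coincides between tasks, while the cluster rule can remove weakened patches altogether.

You should therefore expect lower overlap in adolescents despite identical underlying activation, which could look like the tasks sharing more circuitry with age. I'd match the number of retained task and control blocks across groups by repeatedly subsampling the adults, and also run the analysis with all blocks included. Under your assumptions, the age difference should disappear in both analyses.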